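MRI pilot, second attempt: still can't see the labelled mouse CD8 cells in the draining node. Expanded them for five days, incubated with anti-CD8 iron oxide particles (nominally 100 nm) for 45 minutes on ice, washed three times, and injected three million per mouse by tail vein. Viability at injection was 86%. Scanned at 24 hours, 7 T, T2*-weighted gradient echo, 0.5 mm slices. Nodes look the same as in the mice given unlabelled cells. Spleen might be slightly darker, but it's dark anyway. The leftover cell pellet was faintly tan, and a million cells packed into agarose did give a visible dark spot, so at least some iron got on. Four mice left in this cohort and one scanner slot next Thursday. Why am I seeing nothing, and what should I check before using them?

Most likely, too little iron reaches the node. A single cold surface labelling loads lightly, and expanded cells often lose CD62L, favouring spleen, liver and lung. Your packed million probably far exceeds the number arriving.

Before Thursday, measure iron per cell by ICP or ferrozine, aiming for at least 1 pg, and stain for CD62L. Inject dye-labelled, bead-loaded cells into one spare mouse and count them in the node and spleen by flow at 24 hours. Scan that number in node-sized agarose, if you can get access.

If iron is low, try three 30 minute rounds at 4°C with fresh particles each time, since one incubation can stall well below capacity. Remeasure iron, as the gain may be only about twofold. Alternatively, try overnight loading at 37°C. Recheck viability either way. If homing is poor, use fresh or IL-15-cultured cells.

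On Thursday, use 3D multi-echo at about 100 µm, since thick slices dilute small voids. If either check still fails, save the mice and scan phantoms.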